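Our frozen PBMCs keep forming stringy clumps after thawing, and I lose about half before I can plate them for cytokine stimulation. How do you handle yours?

Stringy clumps are almost always DNA from dying cells trapping live ones, so I'd add DNase to the thaw.

- Thaw at 37°C until a sliver of ice remains, then dilute dropwise with 10 mL of warm RPMI containing 10% FBS and either DNase I at 100 µg/mL or Benzonase at 25 to 50 U/mL. Avoid EDTA, which inhibits both.
- Spin at 300 g for 10 minutes at room temperature, and flick the pellet loose before adding liquid.
- If strings remain, incubate for 10 to 15 minutes in fresh nuclease medium. Use a 70 µm strainer only after digestion, or you'll discard trapped cells.
- Wash out the enzyme and rest the cells at about 2 million per mL in loosely capped polypropylene tubes in the incubator. One to two hours suits monocyte responses, while overnight often helps T cell assays. Recount before plating.

Split one vial with and without nuclease, checking viability straight away. If it's below about 70%, suspect freezing or storage, such as prolonged DMSO exposure or months at minus 80°C. If only certain donors clump, granulocytes from delayed processing are likelier, so isolate future samples within eight hours.

Thaw only two vials at a time so that none sit in warm DMSO, and budget for losing 20 to 30% even on a good day.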